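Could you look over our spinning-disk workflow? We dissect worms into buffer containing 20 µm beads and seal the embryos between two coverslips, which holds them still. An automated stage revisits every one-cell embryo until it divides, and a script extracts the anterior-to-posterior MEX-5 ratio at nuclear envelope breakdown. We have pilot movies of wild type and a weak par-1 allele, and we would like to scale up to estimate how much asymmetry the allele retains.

Change which embryos enter the position list first. A zygote is about 30 µm thick, so your beads leave it compressed. Wild type usually copes, but a weak mutant squeezed while establishing polarity can give variable ratios. Sharing a mount therefore does not cancel the effect.

1. Let polarization happen in the uterus. Mount straight after dissection and note when the upper coverslip lands.
2. Survey immediately in brightfield. For both strains, save positions only where the maternal pronucleus is already migrating, or the zygote is older but short of envelope breakdown. Merely seeing two pronuclei is insufficient.
3. Leave out younger or doubtful embryos, even though they would mature during the run. Dissect again to fill the list.
4. At breakdown, have the script compute (A − B)/(P − B) from fixed anterior and posterior midplane windows, with background B from untagged embryos.

This precaution comes from experience with one par-1 mutant. To see whether yours is sensitive, compare the mean and spread of early-mounted and late-mounted embryos, all measured at breakdown.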